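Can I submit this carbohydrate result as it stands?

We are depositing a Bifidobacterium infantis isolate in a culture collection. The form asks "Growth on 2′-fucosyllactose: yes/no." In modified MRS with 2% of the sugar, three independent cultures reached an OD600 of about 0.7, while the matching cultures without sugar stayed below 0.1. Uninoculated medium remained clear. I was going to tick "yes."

Go ahead and tick "yes." Concentration becomes a concern when final OD is used to grade a strain or estimate its best yield, because biomass at 2% can be well below that reached on less sugar. Your form asks only whether the isolate grows, and reproducible growth far above the no-sugar control settles that. A higher yield at another concentration would leave the answer unchanged, so you need no concentration series. Keep the medium, sugar concentration and readings in your records, and submit the form.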